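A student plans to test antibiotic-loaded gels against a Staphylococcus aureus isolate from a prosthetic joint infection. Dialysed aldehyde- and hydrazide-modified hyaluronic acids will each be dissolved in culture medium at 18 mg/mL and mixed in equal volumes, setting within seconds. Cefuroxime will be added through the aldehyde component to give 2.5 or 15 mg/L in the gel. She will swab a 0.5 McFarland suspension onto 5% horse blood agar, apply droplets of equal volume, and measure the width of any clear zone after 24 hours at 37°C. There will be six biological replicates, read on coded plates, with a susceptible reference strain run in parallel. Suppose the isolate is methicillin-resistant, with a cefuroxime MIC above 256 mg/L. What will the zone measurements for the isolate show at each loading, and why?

Let's put the concentrations side by side. The gel starts with 2.5 or 15 mg/L of cefuroxime, and the isolate needs more than 256 mg/L to stop growing. Even with complete release, we are more than a hundredfold short at the low loading and more than seventeenfold short at the high one. Diffusion into the agar only dilutes the drug further. The resistance comes from an alternative penicillin-binding protein, usually PBP2a, which keeps crosslinking the cell wall when cefuroxime has blocked the usual enzymes.

Could the gel itself clear the lawn? Aldehydes can be antibacterial, so that deserves a thought. To make a zone, however, something toxic must travel beyond the droplet at an inhibitory concentration. Dialysis has removed small reagents, and the remaining aldehydes are attached to large chains that crosslink with the hydrazide partner within seconds. Leftover groups are largely immobilised, and any escaping chains diffuse slowly into agar rich in proteins that react with them. We might see altered growth directly under the droplet, but a surrounding halo is unlikely. Any binding of cefuroxime to the gel would only reduce an already inadequate dose.

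We should also size up the reference strain's response. If a droplet is, say, 50 µL, it holds about 0.13 or 0.75 µg of drug, compared with 30 µg in a standard disc. With a susceptible MIC of roughly 1–2 mg/L, we expect a modest zone at the high loading and little or none at the low one. A blank low-dose reference would therefore not mean the assay had failed.

For the isolate, we expect a clear-zone width of 0 mm at both 2.5 and 15 mg/L across the six replicates, with growth right up to the gel edge. There will be no visible dose response, because both loadings are far below the concentration needed to inhibit it.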